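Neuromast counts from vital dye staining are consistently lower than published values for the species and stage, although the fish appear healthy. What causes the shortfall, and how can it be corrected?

The likeliest cause is that some neuromasts are too faintly labelled to count, since vital dyes reveal only those with functioning hair cells. Work through these in order:

1. Staining or imaging may be inadequate. Use fresh dye, typically 0.005% DASPEI for 15 to 20 minutes or 3 µM FM1-43 for 30 to 60 seconds. Stain before anaesthesia, rinse, and image promptly at high magnification.
2. The published counts may not be comparable. SEM and histology include immature and canal neuromasts that dyes can miss. Match the method, lines and sides counted, and compare by body length, which predicts number better than age.
3. Hair cells may be damaged in otherwise healthy fish. Copper from plumbing, aminoglycosides and netting are candidates. Allow three to seven days in clean water, then stain.
4. The difference may be real, as strains and populations vary considerably.

The quickest check is to stain a few untouched siblings with fresh dye and photograph them. Uniformly faint dots suggest technique, patchy gaps suggest damage, and bright, regular rows suggest a counting or biological difference. In sticklebacks, repeated DASPEI can make labelling unreliable, though not in every lab. If you restain yours, compare them with these siblings at the same stage, and stain each fish only once if the restained ones count lower.

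If doubt remains, fix those same fish and recount using phalloidin, hair cell immunostaining or SEM. Higher counts mean the dye is missing organs, while matching counts mean you can trust your numbers.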